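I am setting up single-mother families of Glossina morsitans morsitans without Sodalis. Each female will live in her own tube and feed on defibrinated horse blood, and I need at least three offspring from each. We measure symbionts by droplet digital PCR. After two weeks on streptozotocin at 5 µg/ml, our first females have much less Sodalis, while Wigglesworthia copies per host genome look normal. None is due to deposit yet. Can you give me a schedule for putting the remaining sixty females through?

Lower the dose to 0.5 µg/ml before you start the rest. At 2.5–20 µg/ml, streptozotocin causes the ovaries to atrophy, and deposition ends after the first gonotrophic cycle. Each tube would give you one larva at most, so no family would reach three. Your Wigglesworthia reading can be perfectly accurate and still miss this, because the damage appears to be direct toxicity to the fly. A continuous low dose lets mothers keep breeding and still produces offspring without Sodalis.

1. Give newly emerged females 0.5 µg/ml at every feed, roughly every 48 hours. House untreated females in identical tubes.
2. Mate them three to four days after emergence, and keep the drug in the blood during all pregnancies.
3. Log each deposition by mother and cycle. Divide each cycle's larvae by the number of surviving females and compare treated with untreated, continuing through the second cycle at least. A first larva does not show that a female will have another.
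4. If deposition stops, dissect the ovaries and measure Wigglesworthia. Shrunken ovaries with normal density point to toxicity, whereas low density suggests symbiont loss.
5. Label and retain every pupa, including any from your 5 µg/ml females.
6. Screen offspring from each cycle with your droplet assay for a single-copy Sodalis gene, such as exochitinase, and by microaerophilic culture. Include untreated flies as positive controls, and allow for the flies that screening consumes. Compare Wigglesworthia and Wolbachia copies per host genome with controls of the same age.
7. Cross offspring from cleared cohorts without antibiotic, recording their parentage. Verify clearance in the following generation and then fortnightly.

These doses come from a single colony, and the exact toxicity threshold is unknown. Your own second-cycle records will tell you whether three offspring per mother is within reach.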